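Dear student,

A clinical chemist would naturally assume that an antibody assay for ANGPTL3 measures the active blood protein. Yet only its three-chain form inhibits endothelial lipase, and ordinary assays also count the apparently more plentiful single chains.

An environmental chemist might likewise equate carbon lost from solution with polymer eaten by sludge microbes, though some probably just clings to solids. Both overestimate their target by assigning it a total to which other things contribute. Now consider your plan.

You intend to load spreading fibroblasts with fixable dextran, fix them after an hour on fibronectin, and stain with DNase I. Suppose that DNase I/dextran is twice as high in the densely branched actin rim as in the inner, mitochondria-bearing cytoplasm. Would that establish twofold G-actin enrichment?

Your fluorescence is also a sum, and its other terms will pass for monomer. Where those chemists have single chains and clinging carbon, you have filament pointed ends and mitochondria, both labeled by DNase I. In Aplysia growth cones this residual appears greatest centrally, probably masking some peripheral enrichment. Fibroblasts may differ, so twofold could be too high or too low.

Please permeabilize sister cells alive for 3–5 minutes in 1% Triton with a filament-stabilizing buffer, then wash, fix and stain identically. Avoiding nuclei, divide each region's mean DNase I signal by its fixed-first counterpart. If proportionally more survives inside, twofold is probably conservative. If more survives at the rim, withhold the claim.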